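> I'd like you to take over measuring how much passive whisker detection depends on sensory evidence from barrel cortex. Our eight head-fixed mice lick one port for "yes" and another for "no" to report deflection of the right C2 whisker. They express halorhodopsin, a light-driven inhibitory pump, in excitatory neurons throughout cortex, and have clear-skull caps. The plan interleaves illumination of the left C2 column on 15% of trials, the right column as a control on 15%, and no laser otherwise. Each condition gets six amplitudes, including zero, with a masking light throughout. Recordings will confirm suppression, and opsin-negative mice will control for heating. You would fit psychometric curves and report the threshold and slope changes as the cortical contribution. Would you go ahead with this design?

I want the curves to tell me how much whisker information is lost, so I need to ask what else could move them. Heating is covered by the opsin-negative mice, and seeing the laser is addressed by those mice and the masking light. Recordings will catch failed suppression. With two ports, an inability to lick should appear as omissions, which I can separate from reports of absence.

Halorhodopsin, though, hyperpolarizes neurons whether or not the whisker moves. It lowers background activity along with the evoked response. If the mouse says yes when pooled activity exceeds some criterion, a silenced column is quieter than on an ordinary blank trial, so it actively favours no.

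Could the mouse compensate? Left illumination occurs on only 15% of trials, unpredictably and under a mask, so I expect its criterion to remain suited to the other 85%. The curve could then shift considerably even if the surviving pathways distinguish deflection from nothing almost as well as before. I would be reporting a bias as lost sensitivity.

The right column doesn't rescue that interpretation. Is it even neutral? The two hemispheres feed circuits that compete, such as the superior colliculi. If the decision reflects their balance, quieting the left favours no, while quieting the right could favour yes, even on blanks. Comparing the two sides would then add opposite biases together, and comparing left with laser-off would still include one.

I could fit bias and sensitivity separately, but a strong push towards no leaves few false alarms and could obscure a small sensitivity loss. It is better to remove the imbalance experimentally. Silencing both columns takes away the same evidence about the right whisker while treating both sides alike. Lost evidence should leave a deficit at least as large as with left silencing, whereas imbalance should largely cancel.

I'll therefore interleave left, right and simultaneous bilateral illumination on about 12% of trials each, with equal light per site and every amplitude including zero, comparing each with laser-off. I expect the left-only threshold shift to overstate the sensory contribution. Evidence for this imbalance is mixed between labs, so we need to check in these mice that false alarms move oppositely on the two sides and return to baseline bilaterally. If they do, I'll report the remaining bilateral loss of slope and d′ as the cortical contribution.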